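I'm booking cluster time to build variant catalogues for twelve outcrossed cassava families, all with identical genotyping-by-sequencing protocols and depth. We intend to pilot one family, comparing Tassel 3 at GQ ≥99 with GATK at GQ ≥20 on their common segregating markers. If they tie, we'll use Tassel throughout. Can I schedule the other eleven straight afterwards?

Uneven depth is the obvious concern with a single pilot, but yours is matched. My hesitation is that the pilot examines only real differences, whereas production also searches everything that doesn't differ. With that many opportunities, scarce errors become abundant novelties. Viral RNA from bloodmeals can look too diverse in this way, because scattered changes, probably chemical damage, survive quality filtering.

For you, false heterozygotes at monomorphic sites would pad all twelve catalogues and force a rerun.

A tie can conceal roughly thirty times more spurious SNPs from Tassel 3, even at GQ ≥99, although the evidence for that size is limited. Schedule a fuller pilot first. Bin every site by heterozygosity, cutting at 0.2 and 0.8, and split the central bin at minor allele frequency 0.37. Score Mendelian errors per bin, counting any minor-allele call below 0.2 heterozygosity as false. Repeat across GQ cutoffs, and release the other eleven once you've compared callers at matched yield.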